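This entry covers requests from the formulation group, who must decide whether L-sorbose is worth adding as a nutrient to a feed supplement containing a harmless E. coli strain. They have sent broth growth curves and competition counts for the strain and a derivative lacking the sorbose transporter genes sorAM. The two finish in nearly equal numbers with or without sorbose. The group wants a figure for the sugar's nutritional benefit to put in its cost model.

Such counts come from mixing a parent with a mutant presumed unable to use the sugar, then following their proportions. That presumption can fail because phosphotransferase systems overlap in specificity. If another one supplies the intact sorbose enzymes, both strains eat, and a useful ingredient looks worthless. Work through these steps before supplying a figure.

1. Make an in-frame sorE deletion. This matters most, because its product, sorbose-1-phosphate reductase, is needed whichever system delivers that intermediate. Check the genome for substitutes. SorD, the next enzyme, is a riskier target because sorbitol metabolism has a counterpart.
2. Incubate washed cells of both mutants with sorbose as sole carbon source, alongside parent and no-carbon controls. Allow about 72 hours, since slow use can take 48 to show. Growth of the sorAM mutant disqualifies the original counts as a measure of the full benefit.
3. Grow each strain in broth with and without sorbose, because an enzyme block can cause inhibition that inflates the benefit. Calculate R = growth-curve area with sorbose / area without. Judged against replicate variation, a mutant R above one suggests residual use, especially with acidification. Near one suggests a clean block, and below one indicates inhibition.
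4. If there is inhibition, titrate sorbose, seeking a level that helps the parent and spares the mutant, so that nutrition can be measured alone.
5. Confirm normal glucose growth and rescue by an intact sorE copy, to exclude unrelated defects.
6. Repeat the competition using the sorE mutant, with and without sorbose, adding another carbon source if needed. Divide the final mutant-to-parent ratio by the starting ratio. This index should be near one without sorbose.
7. Send both indices and R. If inhibition persists, label the effect as nutrition and sensitivity combined, so the model does not credit it all to feeding.

The evidence for this gene choice is narrow and the mechanisms are inferred, so run steps 2 and 3 for every new strain.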